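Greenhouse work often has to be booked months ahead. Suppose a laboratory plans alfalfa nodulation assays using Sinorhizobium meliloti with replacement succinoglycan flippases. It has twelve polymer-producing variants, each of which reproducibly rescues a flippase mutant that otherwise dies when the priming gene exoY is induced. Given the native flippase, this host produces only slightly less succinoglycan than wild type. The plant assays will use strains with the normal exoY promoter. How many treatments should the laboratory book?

The number is still unknown, and it could be well under half of twelve. Booking for nearly all assumes that the slight yield deficit measures the extra load each variant will face. Yet that deficit was measured with an efficient flippase. A newly adapted enzyme may barely keep the induced host alive.

For an early warning, compare each hit's polymer per biomass, colony size and shape with wild type and the native-flippase selection host. Then obtain the real count. In a strain with normal exoY control, install an inducible backup of the native flippase. While it is expressed, substitute each variant behind the resident flippase promoter and ribosome-binding site. Titer all twelve with and without inducer, beside native and unmutated foreign flippases. Retain those forming good colonies in similar numbers on both plates, delete their backup, and check that succinoglycan persists.

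Book one treatment per confirmed strain, plus controls. Experience with such transfers is too narrow to supply a discount factor, and a few tested alleles cannot speak for the others.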